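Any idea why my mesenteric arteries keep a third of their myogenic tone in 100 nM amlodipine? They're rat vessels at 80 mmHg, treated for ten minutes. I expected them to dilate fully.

My best bet is that ten minutes is too short. Amlodipine is mostly charged at physiological pH and acts unusually slowly, so block at nanomolar concentrations can take an hour or more to settle. If the diameter was still creeping up when you stopped, that is very likely your answer.

These are the causes I'd consider, in order.

1. The block hasn't reached equilibrium. Allow 45 to 60 minutes, or until the diameter plateaus, alongside a vehicle control. Keep the vessel pressurised throughout, because dihydropyridines bind better when the muscle is depolarised.
2. The concentration is submaximal. Even at equilibrium, 100 nM may leave some channels working, and tubing can adsorb the drug. Make a fresh dilution, allow for the dead volume, and go up to 1 µM. Much higher concentrations become harder to interpret.
3. Some tone is independent of L-type channels. Rho kinase and PKC sensitisation, or calcium entry through T-type and TRP channels, can contribute. However, L-type block usually removes most myogenic tone in these vessels, so I'd want to exclude the first two before pursuing this.

The quickest test is to repeat your ten-minute treatment and then add 1 µM nifedipine, protected from light, which acts within minutes. If the remaining tone disappears, the amlodipine block was simply incomplete. If it stays, apply 60 mM KCl with the blockers still present. A clear constriction suggests that channels remain available, whereas no response means the residual tone probably has another source. Include 1 µM prazosin so that noradrenaline released from nerves doesn't confuse that test.

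For tone that really is resistant, try 3 to 10 µM Y-27632 to test for Rho kinase involvement. Finish each vessel in calcium-free solution with 2 mM EGTA at 80 mmHg, and calculate tone against that passive diameter.

If you only need to remove L-type activity, I'd switch to nifedipine routinely. Amlodipine also washes out very slowly, so collect control responses first and rinse the tubing thoroughly.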